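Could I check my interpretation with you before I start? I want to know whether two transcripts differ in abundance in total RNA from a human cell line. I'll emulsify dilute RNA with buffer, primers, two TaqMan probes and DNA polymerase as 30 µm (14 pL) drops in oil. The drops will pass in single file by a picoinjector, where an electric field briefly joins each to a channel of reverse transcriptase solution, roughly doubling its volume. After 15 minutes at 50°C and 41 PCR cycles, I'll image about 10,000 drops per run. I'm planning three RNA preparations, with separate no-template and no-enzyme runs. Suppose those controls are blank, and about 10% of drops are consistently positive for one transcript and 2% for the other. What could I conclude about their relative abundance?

The positive fractions first need correcting for drops that contain more than one molecule. Mean occupancy is −ln(1 − p), so 10% and 2% correspond to 0.105 and 0.0202 copies per drop, a ratio of about 5.2. Injection doubles the volume without changing the number of templates, and both targets share the same drops.

One concern is that a drop could leave RNA in the injector, which then passes to a later drop. Blank no-template runs would not exclude this. However, contact is brief and fluid flows into the drop, opposing escape. Injection also precedes amplification, so a transferred molecule is merely relocated, and a singly occupied donor becomes negative as the recipient becomes positive. Any small loss or redistribution should affect both transcripts similarly and could not plausibly create a fivefold difference.

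The assays could also differ in reverse transcription efficiency, since only successfully copied molecules are counted. This may shift the exact ratio, but erasing the difference would require one assay to detect its target five times less efficiently. That is unlikely with sound, short-amplicon assays and clearly separated positive and negative drops. The blank no-enzyme runs also argue against a contribution from genomic DNA.

The supported conclusion is that the first transcript is roughly five times as abundant as the second in this RNA. About 1,000 and 200 positives give a counting uncertainty of roughly 8% on the ratio per run. Calibration against known RNA standards would be needed only to claim an exact molar ratio.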